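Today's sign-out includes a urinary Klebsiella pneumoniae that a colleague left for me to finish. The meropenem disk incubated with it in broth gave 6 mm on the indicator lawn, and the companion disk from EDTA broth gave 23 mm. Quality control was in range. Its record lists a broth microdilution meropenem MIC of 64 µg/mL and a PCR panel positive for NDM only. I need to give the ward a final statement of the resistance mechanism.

Disk inactivation tests use far more cells than MIC tests, roughly 500 times the density, so they can register hydrolysis too weak to make an organism resistant. That matters when an isolate is carbapenem susceptible or has no susceptibility data. A chromosomal serine enzyme might then empty the disk, and EDTA might enlarge the zone merely by holding back the cells. For such an isolate, I would want gene results and a relebactam comparison or sequencing before deciding either way.

This Klebsiella, however, is highly resistant at the ordinary inoculum, and NDM accounts for both the resistance and the EDTA response. I have no disagreement to investigate, so extra inhibitor tests and inoculum dilutions are unnecessary.

I'll read the plates normally. The 6 mm zone is positive for carbapenemase activity. The gain with EDTA is 23 − 6 = 17 mm, comfortably beyond the required 5 mm. I'm signing it out as "carbapenem-resistant Klebsiella pneumoniae, NDM metallo-β-lactamase detected," and phoning the ward and infection control so that the usual precautions apply.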